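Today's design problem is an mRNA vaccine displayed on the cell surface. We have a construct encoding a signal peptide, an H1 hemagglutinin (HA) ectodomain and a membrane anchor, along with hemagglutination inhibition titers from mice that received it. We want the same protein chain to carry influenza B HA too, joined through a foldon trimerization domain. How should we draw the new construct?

Put B HA directly after the signal peptide, followed by the foldon with its linkers, H1 and the anchor. Simply appending B looks natural, but an upstream domain can lower titers against B, and sometimes its neighbor. Flanking foldons and long linkers do not prevent this, nor should you expect anchoring to help. You may repeat foldons as you add antigens, provided the newcomers go at the C-terminal end of the antigen series. The evidence is limited to mice and one B strain, so check both titers against separately encoded HAs.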